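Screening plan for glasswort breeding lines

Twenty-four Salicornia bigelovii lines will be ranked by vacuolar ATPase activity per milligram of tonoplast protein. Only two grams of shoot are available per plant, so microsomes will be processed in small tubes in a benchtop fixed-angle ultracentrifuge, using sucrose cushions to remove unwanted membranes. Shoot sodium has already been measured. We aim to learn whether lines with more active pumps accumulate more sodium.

The customary 22% cushion retains only light membranes, so it would send most of this species' tonoplast into the discarded pellet. Its density is provisionally 1.11–1.13 g/mL, or 26–31% (w/w) sucrose.

To verify this, pooled microsomes will first be spun to equilibrium in a continuous 20–45% gradient. We will measure sucrose, chlorophyll, and bafilomycin-sensitive and vanadate-sensitive ATPase in twelve fractions. Screening tubes will then contain two cushions, one on either side of the bafilomycin-sensitive peak's density, and we will sample their boundary. Upper bands and pellets will also be assayed to detect losses that differ between lines.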